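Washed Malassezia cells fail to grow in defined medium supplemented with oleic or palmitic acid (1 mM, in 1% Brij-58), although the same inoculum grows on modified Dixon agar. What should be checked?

Check the detergent first. Brij-58 works for Saccharomyces fatty acid synthase mutants, but M. furfur and M. pachydermatis can fail to grow on free fatty acids in it, and lowering its concentration does not help. Replace it with 1% Tergitol NP-40 (a different product from Nonidet P-40), which permits growth on either acid and none alone. Strains and other species may differ, so compare both carriers with and without 1 mM palmitic acid. Add palmitic acid to 10% detergent at about 70°C, dilute tenfold into warm medium and check for crystals. If growth in Tergitol is weak, try 0.25, 1 and 4 mM fatty acid. The low dose matters because free oleic acid inhibits some strains.

Next, check that the base supports growth, since Dixon agar only shows that the inoculum is alive. Run the base with 0.5% Tween 40 and, separately, Tween 80, each with and without your carrier, alongside Dixon broth. Growth on Tween only without the carrier implicates detergent inhibition, so try fatty acid free BSA instead. Growth on Tween either way points to fatty acid supply or delivery. If only Dixon works, buffer the base to pH 6 with 50 mM MES and try adding asparagine or casamino acids.

A single fatty acid may also be insufficient for your strain, so include an equal mixture of palmitic and oleic acids. M. globosa and M. restricta are particularly demanding, which makes M. furfur a useful reference.

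Finally, a sparse or stressed inoculum can recover on agar yet fail in minimal liquid. Use an actively growing culture, wash it briefly and start at an OD600 of about 0.1. Incubate with shaking at 30 to 32°C for at least seven days. Plate on Dixon at the start and on days two and seven, since rapidly falling counts suggest toxicity, while steady or slowly falling counts suggest starvation or inhibition.

Confirm any growth through a second passage alongside a detergent-only control, because stored or carried-over lipid can support several divisions. If free fatty acids still fail, Tweens are a workable fallback, although their fatty acids are mixtures.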